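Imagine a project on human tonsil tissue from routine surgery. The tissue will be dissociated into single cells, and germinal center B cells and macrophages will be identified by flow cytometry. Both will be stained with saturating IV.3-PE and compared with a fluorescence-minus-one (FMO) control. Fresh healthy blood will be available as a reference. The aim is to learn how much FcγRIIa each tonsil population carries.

**Why might IV.3 signal minus FMO overstate FcγRIIa?**

Saturating IV.3 binds FcγRIIb on B cells from healthy blood, and an FMO cannot reveal that binding. Its extent in tonsil is unsettled, so treat it as something to check for.

**How should the cells be stained?**

Apply Fc block on ice, then 10 µg/mL unlabeled 2B6 N297Q to mask FcγRIIb, then IV.3. Begin with roughly 15 minutes for 2B6 and 20 for IV.3, without an intervening wash. Maintain saturation, because less IV.3 would miss some FcγRIIa.

**How do you decide whether to keep the extra step?**

Labs have obtained differing results, so test duplicates of IV.3 alone, 2B6 plus IV.3, and FMO on tonsil and blood. Titrate 2B6 and seek other background if blocked blood B cells exceed FMO. Review its dose and specificity if classical monocytes fade markedly. Otherwise, a tonsil signal that falls beyond replicate scatter shows that blocking helps. Keep 2B6 unless it makes no difference across several donors with your IV.3 lot.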